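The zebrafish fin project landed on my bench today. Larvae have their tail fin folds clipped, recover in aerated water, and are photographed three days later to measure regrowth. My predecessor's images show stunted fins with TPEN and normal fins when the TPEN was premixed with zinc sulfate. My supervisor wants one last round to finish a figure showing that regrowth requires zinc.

Those normal fins tell me only that TPEN needs an empty binding site. In aerated water, I should assume it can pull even firmly held Cu(I) out of tissue, because oxygen traps the captured metal as Cu(II). Filling the site with zinc protects the larvae's copper along with their zinc. Another repeat cannot separate the two.

So I will split each clutch among vehicle, TPEN, PSP-2, and PSP-2 carrying one equivalent of Cu(I). PSP-2 crosses membranes and is selective for Cu(I). Bathocuproine disulfonate will not substitute, since it stays outside cells. I cannot borrow a cell culture dose for three days in fish, so I will first titrate all three treatments for survival, starting TPEN below 1 µM. I also cannot assume uptake, so pooled larvae will go for metal analysis by mass spectrometry.

Stunting with free PSP-2 but not its copper complex would implicate copper, without excluding zinc. Normal regrowth despite a measured copper drop would favor zinc, although I would still need transporter manipulation to distinguish it from manganese or iron.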